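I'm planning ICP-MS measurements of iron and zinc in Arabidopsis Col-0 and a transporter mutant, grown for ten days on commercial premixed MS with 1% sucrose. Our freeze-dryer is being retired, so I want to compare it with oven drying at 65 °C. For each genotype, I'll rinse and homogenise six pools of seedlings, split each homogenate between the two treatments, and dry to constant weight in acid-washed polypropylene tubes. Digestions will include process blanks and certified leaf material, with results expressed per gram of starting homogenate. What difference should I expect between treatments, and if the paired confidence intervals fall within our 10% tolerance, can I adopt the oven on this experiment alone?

ICP-MS counts the iron and zinc atoms that reach the digest, whatever their earlier chemical form. To get a treatment difference, we therefore need drying to remove metal, add metal, change its recovery or change the denominator.

We can dismiss evaporation, because the forms of iron and zinc in plant tissue are not volatile at 65 °C. Warm tissue may respire some sugar, and the two methods may leave different amounts of residual water, but we are dividing by starting homogenate mass, so neither enters the result. Oven drying can also oxidise iron and harden the pellet, yet a complete acid digestion erases those differences. We should expect essentially no difference beyond aliquoting and measurement scatter.

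The oven could add metal through dust or corrosion, and residue could stick to the tubes. Acid-washed polypropylene and process blanks cover the ordinary background, while any gain or loss peculiar to the oven would appear directly in our paired differences. For a gain and a loss to cancel for both metals in both genotypes would take an implausible coincidence.

Could we get agreement for the wrong reason? A dominant reagent background would pull the treatments together, but the blanks would expose it, and the certified leaf would expose poor recovery common to both. Metal from the MS medium that survives rinsing could inflate the absolute concentrations. However, it is shared between halves of each homogenate and belongs to the samples we would routinely dry anyway. Six pools per genotype is modest, but pairing removes the biological variation between pools, and uneven splitting would widen the intervals, making our tolerance harder to meet.

If the paired intervals for both metals in both genotypes lie wholly within 10%, the risk of a consequential drying bias is negligible. We can adopt the oven for these measurements on this experiment alone.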